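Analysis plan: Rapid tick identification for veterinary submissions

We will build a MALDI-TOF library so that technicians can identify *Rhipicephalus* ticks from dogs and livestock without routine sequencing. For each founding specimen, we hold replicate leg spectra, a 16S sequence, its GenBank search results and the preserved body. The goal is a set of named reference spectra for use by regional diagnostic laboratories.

Before naming spectra, we will verify the sequence references, because every later identification will inherit their labels. Even a perfect mitogenome match can supply the wrong species. We will confirm that every plausible species has 16S references, sequencing vouchers where needed. In a bootstrapped tree of the exact amplicon, each matched record must cluster with independently identified members of its species. Records that fail will be withheld pending verification. Spectra will enter the library only when verified 16S matches, COI and morphology agree, and other specimens will remain provisional.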